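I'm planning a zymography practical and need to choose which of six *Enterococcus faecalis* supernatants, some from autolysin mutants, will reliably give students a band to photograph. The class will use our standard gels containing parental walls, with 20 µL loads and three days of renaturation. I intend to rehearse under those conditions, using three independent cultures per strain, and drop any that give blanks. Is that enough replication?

Best answer: Rejecting samples on a missing signal is often risky, because replication cannot recover activity that an assay systematically overlooks. A hydrolase has to remove wall material to show up, and a weak one can leave parental walls in place, probably owing to their cross-linking. Anyone cataloguing enzymes would want less cross-linked cells of the same background, both stripped and unstripped.

That only misleads you if you take a blank to mean no enzyme. You are asking what students will see on these very gels, and a hidden hydrolase will be equally hidden on class day. Three cultures is a reasonable rehearsal. Use your standard gels and keep the strains that give clear bands all three times.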